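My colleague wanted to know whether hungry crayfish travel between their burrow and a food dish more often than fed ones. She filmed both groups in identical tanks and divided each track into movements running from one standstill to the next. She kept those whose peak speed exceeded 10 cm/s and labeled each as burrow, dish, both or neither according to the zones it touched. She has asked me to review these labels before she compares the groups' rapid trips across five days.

The labels are suitable, and she can go ahead.

Zone labels become misleading when a bout starts and ends at the crossings of a high speed threshold. The slow departure and arrival are then cut off, and a trip between two places can appear to happen in just one. In that case, the remedy is to relabel with about a second of track added at each end.

Her movements run from standstill to standstill. The 10 cm/s criterion decides which ones are kept, but it trims nothing from them. Each already contains its origin and destination, so extra track would only add resting time or part of a different movement.

She should fit the existing labels with a multilevel multinomial model, using feeding group, day and their interaction, with an intercept and day slope for each crayfish. Predicted probabilities will show what share of rapid movements link burrow and dish. Counts of those movements per hour of recording will show how often the rapid trips occur.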